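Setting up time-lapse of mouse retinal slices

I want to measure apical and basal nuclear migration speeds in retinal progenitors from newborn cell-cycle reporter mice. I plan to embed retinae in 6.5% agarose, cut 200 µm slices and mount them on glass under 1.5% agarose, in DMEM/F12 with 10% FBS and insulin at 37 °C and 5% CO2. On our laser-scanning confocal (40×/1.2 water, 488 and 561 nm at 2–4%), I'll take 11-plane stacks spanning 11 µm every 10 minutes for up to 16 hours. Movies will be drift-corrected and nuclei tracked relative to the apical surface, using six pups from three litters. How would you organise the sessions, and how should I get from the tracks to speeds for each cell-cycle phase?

Let's start with what touches the tissue. Agarose supports it but also delivers heat, and ordinary 6.5% agarose would need pouring hot enough to injure it. With low-melting agarose cooled to about 37 °C, that concern goes away. We make the overlay in medium so it doesn't dilute salts or nutrients, and keep it thin for oxygen. Serum and insulin support survival and cycling, and are unlikely to upset migration overnight. Humidifying the chamber prevents the medium from concentrating.

The blade leaves damaged cells against the glass, so we image roughly 20–40 µm inside. Our 11 µm stack is only about two nuclei deep, and a tilted slice would lose long tracks selectively. Movement is radial, though, so choosing fields with the apical-basal axis in the imaging plane keeps that loss modest.

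Light also excites riboflavin in the medium, and laser percentages don't specify dose. Still, eleven planes every ten minutes is moderate exposure. Continued mitoses and similar early and late speeds would show that it is tolerated.

We can go ahead, with one pup per overnight session, two per litter at matched ages, or littermates in parallel on a motorised stage. We allow about an hour for settling and use immersion fluid that won't evaporate. After drift correction, we measure each nucleus's distance from the local apical surface in every frame, then fit signed slopes within each phase, excluding pauses only by a fixed rule. If the reporter is Fucci, green covers S, G2 and M, so we label the final rapid apical run before division as presumptive G2 and earlier green movement as mostly S. We take G1 from daughters followed after division, remembering that early G1 is dim and persistent red can mean cell-cycle exit. We summarise by pup, expecting fast apical G2 runs, slower basal G1 movement and little net movement in S.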